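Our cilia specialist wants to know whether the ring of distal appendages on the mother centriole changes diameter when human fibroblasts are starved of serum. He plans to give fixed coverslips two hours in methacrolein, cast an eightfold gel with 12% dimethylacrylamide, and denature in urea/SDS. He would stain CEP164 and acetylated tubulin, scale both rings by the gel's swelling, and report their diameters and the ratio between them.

Gel swelling can overstate how much a centriole's tubulin ring has expanded. In human cells of at least one kind, hours of methacrolein in this preparation hold the ring to about fivefold while the gel reaches eightfold. That puts both his tubulin diameter and his ratio at risk.

The same penalty has not been demonstrated for appendages. They expand fully after long formaldehyde/acrylamide anchoring in fourfold ultrastructure expansion microscopy, but that chemistry is too different to vouch for his.

I would change two steps. He should anchor for 7–10 minutes in 0.1% (v/v) methacrolein at 37 °C before casting. He should then denature at 85 °C for 1.5 hours in 200 mM SDS, 200 mM NaCl and 50 mM Tris, pH 6.8. In the 12% gel, this combination gives near-native sizes for both rings.

To confirm it in fibroblasts, he should measure about 20 end-on distal tubulin rings in serum-fed cells and divide by the gel's factor. Once they come out near 193 nm, he should start the starvation series with the revised steps.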